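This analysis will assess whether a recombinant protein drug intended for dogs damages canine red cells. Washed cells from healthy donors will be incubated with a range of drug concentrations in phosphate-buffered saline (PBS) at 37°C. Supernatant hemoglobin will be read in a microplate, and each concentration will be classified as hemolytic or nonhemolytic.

Every plate will carry both PBS and molarity-matched bovine serum albumin (BSA) baselines. Human cells reportedly can lyse in PBS alone, apparently less with BSA, so canine cells need checking. A drug that lowered background while causing lysis could match PBS and look inactive.

If PBS exceeds BSA, we will repeat with an unrelated inert protein in triplicate, adopting BSA as zero only if the two proteins agree. Otherwise we will report both baselines and classify readings no higher than PBS as hemolytic only given a rising dose response or a specific reduction with a mutant or inhibitor.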